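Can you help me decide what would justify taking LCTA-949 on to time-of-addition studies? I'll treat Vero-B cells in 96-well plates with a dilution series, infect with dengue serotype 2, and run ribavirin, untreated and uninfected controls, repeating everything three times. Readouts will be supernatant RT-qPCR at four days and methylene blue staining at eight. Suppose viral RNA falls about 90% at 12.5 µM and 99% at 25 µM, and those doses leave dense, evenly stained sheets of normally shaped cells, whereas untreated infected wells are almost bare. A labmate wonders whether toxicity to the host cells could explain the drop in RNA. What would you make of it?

I start with what differs between treated and untreated wells besides viral replication. If the compound killed cells, there would be fewer to make virus, and supernatant RNA would fall without any specific antiviral action. For cell loss alone to explain drops of 90% and 99%, though, I would expect most of the monolayer to be gone or visibly sick. Instead, those doses leave dense sheets of normally shaped cells after eight days, four days beyond the RNA sampling. The untreated infected wells are the bare ones, so any difference in cell number would tend to understate inhibition.

Could the cells be present but too impaired to support dengue? Methylene blue measures attached biomass rather than metabolic health, so I can't exclude mild growth slowing or an effect on a host pathway. But general poisoning severe enough to cut virus output a hundredfold would be very unlikely to leave normal monolayers for that long. A well-tolerated effect on a host function that the virus needs would still be antiviral activity.

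I also wonder whether compound carried over from the supernatant could inhibit the RT-qPCR, an error the untreated controls wouldn't share. Extraction should remove most of it, and PCR inhibition could not keep infected cells alive. Two different readouts agreeing at the same doses make that explanation poor.

I would read this as real, dose-dependent antiviral activity, with toxicity an unlikely explanation at 12.5 and 25 µM. If the pattern holds across your three runs, with ribavirin active and uninfected cells healthy, it justifies time-of-addition studies. I would use 25 µM for its two-log window and sample within roughly one replication cycle, about 24 hours. A dilution series on uninfected cells can run alongside to give a CC50 and selectivity index, but I wouldn't wait for it.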